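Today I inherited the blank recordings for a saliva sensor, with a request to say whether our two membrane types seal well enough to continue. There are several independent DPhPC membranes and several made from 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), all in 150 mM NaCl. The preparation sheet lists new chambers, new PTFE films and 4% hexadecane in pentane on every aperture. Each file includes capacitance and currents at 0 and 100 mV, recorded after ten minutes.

My first question is whether the preparation gave both materials a fair chance. It might not have if the apertures had carried silicone oil, which reportedly makes this hybrid leaky while leaving plain DPhPC usable. The sheet lists only hexadecane in pentane, and new equipment rules out leftovers from earlier runs. That treatment suits both membranes, so I can compare the files directly.

I'll look at capacitance first and set aside anything that resembles a thick oil plug. Then I'll average a settled stretch at each voltage, skipping the charging spike, and work out G = [I(100 mV) − I(0)]/(100 mV). Picoamperes divided by millivolts give nanosiemens.

Each independently formed membrane counts once. I'll plot those values by composition, show their spread, and note how many fall below the working limit of about 0.1 nS. Any difference can be reported as a difference between the membranes under these conditions.

No extra oil controls are needed. If both types pass, I'll recommend moving on to pore insertion and checking pore conductance in each.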